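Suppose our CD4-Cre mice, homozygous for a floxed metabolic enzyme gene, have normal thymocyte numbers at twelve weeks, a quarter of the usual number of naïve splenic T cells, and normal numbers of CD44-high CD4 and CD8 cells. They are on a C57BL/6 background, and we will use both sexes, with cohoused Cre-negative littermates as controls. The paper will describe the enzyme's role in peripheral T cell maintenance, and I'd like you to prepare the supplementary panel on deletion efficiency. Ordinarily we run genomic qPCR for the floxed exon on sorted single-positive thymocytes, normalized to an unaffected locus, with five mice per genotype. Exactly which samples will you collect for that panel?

Your usual samples would show whether Cre works in the thymus. CD4-Cre acts around the double-positive stage, so it deletes in both lineages, and normal thymocyte numbers give little reason to suspect strong selection there. Cohoused littermates also take care of background and environment. However, your paper concerns peripheral cells, which have had weeks to be selected for retaining the enzyme.

With three quarters of the naïve cells missing, that selection could be strong. The mutants also have spare niche space that the controls lack, which encourages surviving T cells to proliferate and become CD44-high. A few cells that escaped deletion could therefore fill the CD44-high compartment even if thymic deletion looked almost complete. Its normal size could mean either that memory-phenotype cells do not need the enzyme or that they need it so much that only escapees remain. Thymocytes cannot distinguish these opposite conclusions, and bulk splenic T cells would blur the subsets together. The remaining naïve cells may be enriched for escapees too.

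A thymus-only panel thus carries a substantial risk of overstating deletion in the very cells that appear spared. I will collect six populations from each twelve-week-old mouse: CD4 and CD8 single-positive thymocytes (TCRβ-high), splenic naïve CD4 and CD8 T cells (CD44-low, CD62L-high), and splenic CD44-high CD4 and CD8 T cells. With five mutants and five Cre-negative littermates, matched for sex, that makes 60 samples for your usual genomic qPCR, each mutant population being compared with its control counterpart. I will check post-sort purity, since contaminating non-T cells retain the exon and would look like escapees.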